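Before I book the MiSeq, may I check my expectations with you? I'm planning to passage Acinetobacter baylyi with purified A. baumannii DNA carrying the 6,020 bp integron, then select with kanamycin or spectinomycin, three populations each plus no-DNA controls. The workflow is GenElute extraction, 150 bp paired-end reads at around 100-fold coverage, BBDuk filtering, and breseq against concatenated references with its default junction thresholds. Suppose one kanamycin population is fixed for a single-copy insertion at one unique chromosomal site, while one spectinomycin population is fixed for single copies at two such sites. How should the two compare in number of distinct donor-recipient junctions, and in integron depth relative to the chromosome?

Each insertion has two ends, so I'd expect two donor-recipient junctions in the kanamycin population and four in the spectinomycin one. Integron depth should be about equal to the chromosome's in the first and double in the second, roughly 100-fold and 200-fold, because both copies map onto one reference.

Could breseq merge the junctions, given that the two copies may have identical ends? That would require the recipient flanks to be indistinguishable too, as they might be within a repeat. Your sites are unique, so reads crossing each boundary carry different chromosomal sequence. With fixed insertions, 150 bp reads and this coverage, each junction should have dozens of supporting reads, comfortably enough for the default thresholds. If flanking donor DNA comes along, the boundaries move outward, but there are still two per insertion. GC bias and distance from the replication origin may shift the depth ratios somewhat, though hardly enough to confuse one copy with two.

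So your comparison holds: two junctions versus four, and roughly 1× versus 2× relative depth.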